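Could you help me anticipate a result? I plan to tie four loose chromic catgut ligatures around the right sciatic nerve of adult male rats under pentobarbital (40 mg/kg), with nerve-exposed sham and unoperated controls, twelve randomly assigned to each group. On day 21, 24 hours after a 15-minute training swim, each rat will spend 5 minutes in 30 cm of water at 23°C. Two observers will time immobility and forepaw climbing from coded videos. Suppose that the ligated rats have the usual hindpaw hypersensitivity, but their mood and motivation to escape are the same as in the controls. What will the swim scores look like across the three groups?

The swim test was developed in rats with four sound limbs, and it assumes that an animal that wants to struggle can do so. Your ligated rats will have a weak, guarded right hindpaw, so could they float more for mechanical reasons? They would have to be unable to sustain even modest activity, because clumsy paddling still counts as mobility. That is unlikely here. Water unloads the paw, the other three limbs are intact, and much of the hip and thigh movement survives this partial injury. Hindlimbs do support climbing, so a small decrement is possible, but you are scoring time spent making forepaw movements, which these rats can still perform.

The test also assumes that the water is similarly aversive to everyone. Cold allodynia could alter that, but 23°C is much milder than the usual cold stimuli, and a large effect would amount to the change in escape motivation that you have excluded.

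I would therefore expect similar immobility and climbing times in ligated, sham and unoperated rats, with broadly overlapping scores. All three groups should climb most at the start and float more as the five minutes pass. The ligated rats may kick asymmetrically, but hypersensitivity alone should not produce a substantial depression-like pattern.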